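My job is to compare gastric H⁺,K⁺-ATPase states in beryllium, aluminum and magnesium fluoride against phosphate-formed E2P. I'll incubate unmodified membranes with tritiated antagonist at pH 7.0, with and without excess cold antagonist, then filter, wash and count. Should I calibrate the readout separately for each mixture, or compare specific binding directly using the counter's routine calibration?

Tracer sticking to filters is the usual concern, but the cold-antagonist tubes account for it.

Could the treatments alter the reporter and so fake a change of state? A calcium chelator does that in macrophages, where it keeps the damage marker galectin-8 off membranes that are still torn. On FITC-labeled pumps, aluminum fluoride causes strong, apparently nonspecific quenching that resembles a conformational change and escapes fluoride-free and unlabeled controls.

That artifact needs a fluorescent dye on the pump, and my membranes carry none. Fluoride complexes cannot change radioactive decay, and the free salts wash away before counting. I'll take the second route, keep aluminum in the series, subtract nonspecific binding, and compare each state directly with E2P.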